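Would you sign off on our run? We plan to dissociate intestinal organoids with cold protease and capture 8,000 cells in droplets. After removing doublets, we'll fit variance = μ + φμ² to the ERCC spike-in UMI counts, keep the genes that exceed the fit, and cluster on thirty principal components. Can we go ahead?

I paused where φ is learned from one sort of RNA and applied to another. A calibration records the peculiarities of whatever it was made on, even when both things share a tube. In expansion microscopy, the gel's swelling underpredicts the spacing of trypanosome microtubules embedded in that very gel, probably because they expand differently.

Your spike-ins are the gel in that story. They can scatter much more than endogenous genes even when every droplet receives the same solution, and nobody has established why. A spurious φ of 0.1 doubles the baseline at ten UMIs per cell, so you could lose abundant markers before clustering begins.

Change that step first. Endogenous technical noise can be almost entirely Poisson once droplet totals are accounted for, so discard the spike-ins and the fit. With n cells, endogenous totals N and gene counts k, compute M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Select on V/M, using Poisson(N × M) simulations to control false discoveries. Not every lab sees the same pattern, so give one channel to purified organoid RNA. Its genes should track V = M. If they do, keep that baseline even if the spike-ins sit above it.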